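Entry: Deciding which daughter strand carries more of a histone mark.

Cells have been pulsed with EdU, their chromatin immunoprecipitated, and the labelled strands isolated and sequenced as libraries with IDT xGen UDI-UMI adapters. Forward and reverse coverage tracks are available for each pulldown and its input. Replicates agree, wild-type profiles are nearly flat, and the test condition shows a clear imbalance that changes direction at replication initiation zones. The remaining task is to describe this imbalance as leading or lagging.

These tracks arise by sorting fragments according to the genomic strand on which read 1 maps, giving forward signal F and reverse signal R. Generic Y-adapter geometry suggests that read 1 matches the nascent strand. SCAR-seq libraries with xGen UDI-UMI adapters, however, are reported to read its complement, so the usual (F − R)/(F + R) silently exchanges leading and lagging.

Action: Check whether your pipeline already swaps strands. If it does not, calculate partition as (R − F)/(R + F). Negative values left of initiation zones and positive values to their right then indicate leading-strand bias.

Verification: Put a control of known bias through the same adapters and pipeline. H4K20me2 in MCM2-2A cells should strongly favour the leading strand, and a mirrored profile means your sign is inverted. Agreeing replicates and a flat wild type cannot settle this, because both survive a sign flip.

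Caution: The inversion rests on a methods note citing the manufacturer, without a direct adapter comparison. Do not assume it for other UMI adapters, and repeat the control whenever the protocol changes.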